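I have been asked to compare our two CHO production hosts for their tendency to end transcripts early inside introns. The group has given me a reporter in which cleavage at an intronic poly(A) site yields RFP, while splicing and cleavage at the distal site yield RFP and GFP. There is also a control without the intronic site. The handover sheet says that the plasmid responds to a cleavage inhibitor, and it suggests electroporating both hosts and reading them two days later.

What would I conclude if the hosts came out equal? I could conclude very little, since transient reporters can flatten differences that show up in chromosomal genes. The inhibitor response only tells me that the construct detects inhibition within a host. Chromatin, elongation rate or copy number might explain the flattening, but the cause is untested, so I will not rely on a lower plasmid dose.

I need integrated reporters. I will put both constructs under doxycycline control in piggyBac vectors, supply rtTA and a marker, and use transposase to make three independent pools per construct per host. Selection will take roughly a fortnight. I will know that free plasmid is gone when an unselected culture given no transposase stays dark on induction.

After about 48 hours of doxycycline, I will take the median log2(RFP/GFP) of red cells and subtract each host's control, counting pools as replicates. A larger value means more intronic cleavage.

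Support for this approach is narrow, and I cannot assume it holds in hamster cells. I will therefore request 3′-end sequencing to see whether native intronic sites lean the same way.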